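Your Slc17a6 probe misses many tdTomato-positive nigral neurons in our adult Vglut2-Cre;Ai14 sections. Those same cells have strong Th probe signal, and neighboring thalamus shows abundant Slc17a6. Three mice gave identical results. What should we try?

Your probe is probably right. Most midbrain dopamine neurons express Vglut2 during development, and only a minority of nigral ones keep it in adulthood. Ai14 records that history permanently, so Th-positive, tdTomato-positive cells lacking Slc17a6 are expected. Strong Th and thalamic signals argue against poor RNA or a failed probe.

To test this, inject a Cre-dependent AAV, such as AAV5-hSyn-DIO-EGFP, into the adult nigra. Start with 200 to 300 nl at about 2 × 10^12 vg/ml, wait three weeks, and include a Cre-negative control for leak. I'd expect EGFP in a much smaller, mostly lateral subset of dopamine neurons that agrees better with your probe, plus neighboring Th-negative glutamatergic cells.

The other real possibility is low expression, since dopamine neurons carry far less Slc17a6 than thalamus does. You can check this first on existing slides by taking 40x or 63x stacks, letting the thalamus saturate, and counting puncta against a negative control probe. Medial VTA is a better sensitivity benchmark. If you're using conventional in situ hybridization, switch to RNAscope, and add a Cre probe on spare sections.

For future experiments, use adult viral labeling to target neurons currently expressing Vglut2, and describe the Ai14 population as Vglut2 lineage.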